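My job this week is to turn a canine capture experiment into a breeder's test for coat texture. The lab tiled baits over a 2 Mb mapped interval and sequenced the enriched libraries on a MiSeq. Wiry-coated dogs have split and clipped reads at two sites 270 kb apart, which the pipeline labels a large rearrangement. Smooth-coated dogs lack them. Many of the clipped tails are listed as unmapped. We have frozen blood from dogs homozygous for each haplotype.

Those unmapped tails catch my attention. A simple join between two reference positions should leave tails matching the partner site. These may come from DNA the reference does not contain. If that DNA includes a short repeat, baits can recover it and the aligner can assign it to an untouched copy elsewhere. I would see clipping at one exact base, only in wiry dogs, and could design a test for a junction that does not exist.

First, I will catalogue all clusters across the 2 Mb, with their mates and supplementary alignments. I will search the anchors and tails separately against the whole genome, looking for short anchors, shared repeats and truly absent sequence.

Next comes the step that matters most. Each site gets its own long-range PCR from unenriched DNA, followed by long-read sequencing. I will use both kinds of homozygote so that a short allele cannot swamp a long one, prime in clean flanks, and allow for products far above the predicted size. Wherever wiry dogs match the reference, the site is probably intact.

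I will then build a consensus of the differing allele, correct it with short reads, and splice it in according to its flanks, adjusting the joins until carrier reads cross unclipped. After remapping every library, I must revisit both sites. One sufficient variant will remove both clusters, while residual clipping suggests misassembly or something else to find. Smooth dogs should now look deleted for any added segment.

For genotyping, I will use junction reads and depth, remembering that unbaited sequence will be poorly covered and watching for intermediate lengths. I will fit genotype as a covariate to see whether it absorbs the association, and check related canids, since an apparent insertion may be ancestral. Causality needs functional work.

How often clusters mislead this way is not established, so both sites remain candidates until sequenced.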